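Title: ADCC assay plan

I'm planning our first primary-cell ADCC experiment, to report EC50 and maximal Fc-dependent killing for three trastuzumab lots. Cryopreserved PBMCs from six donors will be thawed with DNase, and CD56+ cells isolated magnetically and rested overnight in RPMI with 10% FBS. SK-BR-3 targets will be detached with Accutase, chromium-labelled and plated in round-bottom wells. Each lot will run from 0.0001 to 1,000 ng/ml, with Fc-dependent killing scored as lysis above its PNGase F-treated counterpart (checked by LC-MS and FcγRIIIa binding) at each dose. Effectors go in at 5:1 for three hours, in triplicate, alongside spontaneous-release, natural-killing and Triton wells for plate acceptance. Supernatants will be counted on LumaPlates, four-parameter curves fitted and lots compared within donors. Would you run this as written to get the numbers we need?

Both numbers depend on the upper plateau, so I am looking for anything that could distort it. Thawed NK cells can be sluggish, but an overnight rest helps restore function, and 5:1 for three hours should give measurable lysis of SK-BR-3. Comparing lots within donors handles CD16 genotype, Accutase should preserve ample HER2, and the incubation is too short for growth inhibition to contribute much chromium release.

That leaves the subtraction, which treats deglycosylated antibody as having no Fc activity at any dose. This is a reasonable approximation for soluble binding or sparsely coated targets. SK-BR-3, however, carries roughly one to two million HER2 molecules per cell, and NK cells need only a small fraction occupied to respond. Intact trastuzumab might reach half-maximal killing at very roughly 1 ng/ml, so the top dose is about a thousand times higher. There, a dense coat of weakly binding Fc could still trigger CD16 through avidity. Even 0.5% surviving glycosylated antibody would put several thousand fully active molecules on each saturated target.

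Do the checks exclude this? LC-MS and FcγRIIIa binding can show that digestion was nearly complete and affinity fell sharply, but neither establishes that killing is absent at that surface density. If the treated curve starts rising after the intact curve has levelled off, subtraction removes real Fc-dependent killing and bends the difference downwards. A four-parameter fit would then tend to underestimate both the maximum and the EC50, and small differences in digestion could look like differences between lots.

I would run it with two changes. Fit each intact lot using the donor's existing natural-killing wells as the baseline, showing the PNGase F curves separately. Also include Fc-free trastuzumab F(ab′)2 at the top molar doses to check that HER2 binding alone causes no lysis. I am only moderately sure that the residual killing will be large, but confident that subtracting any appreciable amount would bias the numbers you need.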